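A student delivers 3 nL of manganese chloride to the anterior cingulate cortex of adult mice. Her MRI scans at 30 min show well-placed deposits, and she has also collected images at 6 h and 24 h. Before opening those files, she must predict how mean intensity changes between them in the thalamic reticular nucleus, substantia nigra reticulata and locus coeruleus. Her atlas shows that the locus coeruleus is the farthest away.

**Should the farthest region brighten last?**

Distance cannot decide this. Dividing about 8 mm by 5 mm/h puts arrival under two hours, well before either delayed scan.

**Which regions should fade?**

The locus coeruleus and reticular nucleus should, because these direct targets lose their supply as the injection site empties and clearance takes over.

**Which should keep gaining?**

The nigra should, possibly because the heavily loaded striatum relays manganese onward. This rule is provisional, so she should verify that the source faded and compare both scans within each mouse.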